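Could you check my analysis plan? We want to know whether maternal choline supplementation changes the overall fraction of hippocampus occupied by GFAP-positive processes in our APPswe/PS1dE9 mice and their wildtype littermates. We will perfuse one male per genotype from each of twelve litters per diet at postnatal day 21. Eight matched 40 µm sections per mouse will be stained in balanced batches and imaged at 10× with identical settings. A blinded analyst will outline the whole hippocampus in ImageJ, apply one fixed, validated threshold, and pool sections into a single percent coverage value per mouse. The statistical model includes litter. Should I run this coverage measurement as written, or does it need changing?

The strongest rival to a diet effect in a maternal supplementation experiment is usually the mother herself, since pups share her care, milk and uterine environment. Your design deals with that. Twelve litters per diet provide real replication, one male per genotype gives a comparison within each litter, and the model accounts for their relatedness. Pooling sections into one value per mouse also avoids counting eight slices as eight animals.

A technical difference could also pass for a biological one, because thresholded area moves with staining intensity and background. However, it would have to track diet or genotype, and balanced batches, identical imaging and a fixed, validated threshold leave it little opportunity. Matched sections and blinded outlining of the whole hippocampus similarly guard against differences in anatomical level or selective choice of fields.

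A false null deserves consideration too. At 10× in 40 µm sections, fine processes blur and overlap, so the value is projected coverage. That would limit a study of branching or absolute volume, but it is a reasonable common scale for comparing overall coverage, and there is no particular reason to expect saturation in these young animals. The measure cannot separate more astrocytes from larger ones, but your question does not require that.

Finally, day 21 precedes plaque deposition in this line by months. That would undermine a test of plaque-associated gliosis, whereas you are asking whether maternal diet changes coverage in either genotype. Hippocampal astrocytes express GFAP well by weaning, so there is a signal to measure in both.

Run the coverage measurement as written. I am confident that it is a sound test of whether maternal choline changes overall hippocampal GFAP coverage in these males at day 21.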